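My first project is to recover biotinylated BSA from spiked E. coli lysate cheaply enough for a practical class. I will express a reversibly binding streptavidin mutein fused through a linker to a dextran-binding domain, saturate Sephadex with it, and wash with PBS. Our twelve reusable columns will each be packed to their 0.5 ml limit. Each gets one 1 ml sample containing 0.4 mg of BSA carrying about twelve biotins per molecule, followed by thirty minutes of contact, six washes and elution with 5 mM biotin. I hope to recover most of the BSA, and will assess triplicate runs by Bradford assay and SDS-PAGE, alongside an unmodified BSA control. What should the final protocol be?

Each sample contains about 6 nmol of BSA, so recovering most of it needs several nanomoles of accessible fusion in half a millilitre of bed. That would be easy if the whole bead were available. However, a streptavidin tetramer carrying four dextran-binding domains will probably exceed 100 kDa, and common Sephadex grades largely or wholly exclude proteins that big. Saturating the resin may only coat its outside.

For beads around 100 µm across, my bed has roughly 200 cm² of outer surface. A BSA monolayer at 0.2 to 0.3 µg/cm² comes to about 50 µg, an eighth of my load. Rough surfaces or a more porous grade could raise that severalfold, so the estimate is loose, but I risk losing most of the sample in the flow-through. Longer contact would not create more sites, and I cannot pack more resin.

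Twelve biotins per BSA could slow elution by engaging several sites at once. Still, 5 mM biotin is about seventy times the concentration of BSA-linked biotin in my sample and should prevent rebinding to a reversible mutein, so I rank this lower. The same multivalency should help retention through six washes. The lysate's own biotinylated protein should be minor beside the spike, and the unmodified BSA control will expose nonspecific sticking. Leached fusion could inflate the Bradford reading, but it should show on the gel.

I will cut the spike to 20 µg per 1 ml sample, keeping the columns, contact time, washes and elution as planned, with the control at the same load. Most of that in about 1 ml of eluate is measurable by micro-format Bradford and gives a few hundred nanograms per gel lane. Before preparing the class material, I will run 20, 50 and 100 µg in triplicate, leaving three columns for the control, and raise the class load only if recovery stays above about 70%.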